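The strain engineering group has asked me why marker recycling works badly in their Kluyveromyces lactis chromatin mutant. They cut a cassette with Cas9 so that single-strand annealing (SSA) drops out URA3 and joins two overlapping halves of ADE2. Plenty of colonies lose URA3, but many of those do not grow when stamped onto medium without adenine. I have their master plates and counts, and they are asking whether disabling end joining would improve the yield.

Before deleting anything, I need to know whether annealing actually failed. These colonies could hold restored ADE2 and still not grow after stamping. I have no direct evidence for that in this species, so I will sequence the cassette in about twenty double negatives from the masters.

If a fraction f has the SSA junction, successful recycling totals Ura− Ade+ colonies plus f times the double negatives. I will blame end joining only if its junctions turn up. Timed qPCR of the product, read against cutting, will tell me whether annealing is merely late.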